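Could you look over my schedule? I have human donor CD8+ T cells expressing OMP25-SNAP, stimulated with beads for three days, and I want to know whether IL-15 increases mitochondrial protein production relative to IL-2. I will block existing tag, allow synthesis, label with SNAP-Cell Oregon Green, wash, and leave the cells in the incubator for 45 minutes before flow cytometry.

Drop those 45 minutes. In activated mouse CD8+ cells, autophagy removes this signal within 30–120 minutes at 37°C, so whichever cytokine drives faster turnover could appear to reduce production. Wash cold, keep the cells on ice and acquire immediately, confirming that signal clearly exceeds tag-negative and freshly blocked controls. Compare cytokines using that reading minus tag-negative background. Human cells may differ, so rewarm spare aliquots with 20 nM bafilomycin A or vehicle and read at 30, 60 and 120 minutes. Fading that bafilomycin reduces indicates clearance.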